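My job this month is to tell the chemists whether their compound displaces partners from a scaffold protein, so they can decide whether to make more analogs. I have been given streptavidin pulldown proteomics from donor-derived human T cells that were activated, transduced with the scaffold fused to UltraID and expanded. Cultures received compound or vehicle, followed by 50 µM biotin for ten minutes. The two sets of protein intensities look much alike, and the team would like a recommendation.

Before calling the compound inactive, I need evidence that anything was labeled. So short and dilute a pulse can fail outright in primary T cells grown this way. Naturally biotinylated carboxylases and sticky proteins would still fill both tables, and they would look alike whatever the compound did. I will check whether the vehicle samples show known partners enriched over a control fusion. Without that, these data cannot settle the question.

For a rerun, I will start from 500 µM biotin for 16 hours in standard medium, with no depletion beforehand. The compound must go in first and stay in, since earlier labeling would persist. Aqueous biotin will spare the cells additional DMSO.

That dose and duration are not proven optima, so I will also try 2 hours, and 50 µM at both times, against unsupplemented, untransduced and inert-fusion samples. I want the smallest exposure that gives clear scaffold-specific labeling without shifting viability, CD69 or cytokines. The chemists get my answer once known partners appear reproducibly with vehicle and I can see whether treatment removes them.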